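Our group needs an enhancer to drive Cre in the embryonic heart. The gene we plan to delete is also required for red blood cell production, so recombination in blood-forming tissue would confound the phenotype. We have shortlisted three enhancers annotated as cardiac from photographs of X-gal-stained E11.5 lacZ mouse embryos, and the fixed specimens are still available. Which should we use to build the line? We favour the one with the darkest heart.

Work backwards from the deletion. It must spare developing red cells, which populate the liver at E11.5, so your choice rests on a trustworthy liver negative. Your annotations came from external views, where a naturally red liver lies pressed beneath a blue heart. Probably for that reason, an enhancer active in both can appear purely cardiac. Choosing by heart intensity could thus produce anaemia that you would misread as a consequence of cardiac gene loss.

It follows that all three candidates need sectioning before you rank them. Dehydrate the stored embryos in ethanol and embed through paraffin:alcohol mixtures. Exclude xylene, since dissolved stain would make an unsuitable driver look clean. Take 5 µm sections across heart and liver, viewing them without counterstain and then with haematoxylin and eosin. Pay particular attention to sinusoidal erythroblasts, using retained heart stain and a nontransgenic embryo as controls.

Reject candidates with liver-cell staining that repeats across sections and independent embryos. Pick the most consistent cardiac enhancer remaining, and validate the finished Cre line, because recombination also records activity at other stages.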